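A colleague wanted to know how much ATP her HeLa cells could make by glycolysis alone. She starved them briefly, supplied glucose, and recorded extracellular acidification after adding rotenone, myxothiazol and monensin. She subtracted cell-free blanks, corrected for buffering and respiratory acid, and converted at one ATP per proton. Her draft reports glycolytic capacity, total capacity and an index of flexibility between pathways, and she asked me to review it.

The arithmetic is right, but all three values may be overstated. After these drugs, even cells without sugar can show roughly a sixth of the glucose value, despite her corrections. That size rests on thin evidence, so she should measure her own floor. I recommend repeating the plate with identically treated glutamine-only and pyruvate-only wells. She should report the glucose capacity G, each apparent sugar-free capacity B, and B/G, then recalculate total capacity and flexibility using G − B. Subtraction is only a sensitivity check, because glucose might change the background. She can trust conclusions that survive both calculations.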